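See sequencing reads stop sharply just where coverage drops, and you might think you've located a phage genome's end twice over. With Ion Torrent libraries, both signs can lie inside the true end. Nobody knows why sequence goes missing, but both come from one library, so they move together.

Likewise, several reconstructions of an ancestral protein can all date a mutation too early. Built from one sparse collection of sequences, they all merge later, independent gains into a single ancient event. In both fields, repetition preserves the error.

Now try a planning problem.

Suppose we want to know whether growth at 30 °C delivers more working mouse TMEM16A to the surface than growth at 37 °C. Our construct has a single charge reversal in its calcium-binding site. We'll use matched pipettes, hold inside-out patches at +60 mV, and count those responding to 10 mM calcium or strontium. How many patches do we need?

Before calculating, notice that every observation depends on the same weakened step. The binding site is our single library, our sparse collection. Both ions favour oxygen ligands, which is probably why they lose potency together. Occupied patches may be scored as empty at both temperatures, hiding a real improvement. Broader sampling helps the evolutionary biologist, but more patches won't help us. We need a different stimulus.

Pick the one least affected by the mutation, even if it's feeble on wildtype. Here that happens to be cadmium, a thousandfold weaker than calcium normally, yet able to open mutants that neither of our ions can, with no engineered cysteine. Pilot 10 µM to 10 mM without chelators, checking washout and untransfected patches. Then end each recording with 10 mM cadmium, and calculate your sample size from the fraction responding to that.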